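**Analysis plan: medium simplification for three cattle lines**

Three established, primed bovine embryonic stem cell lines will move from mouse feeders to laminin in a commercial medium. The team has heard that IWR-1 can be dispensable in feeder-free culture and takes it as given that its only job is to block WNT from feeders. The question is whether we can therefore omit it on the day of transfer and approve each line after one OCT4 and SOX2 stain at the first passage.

An early positive stain could approve a line that still needs IWR-1, since marker loss can take several passages. Nor does the absence of feeders guarantee success. Cells can retain both markers without the inhibitor for four to five passages on vitronectin with FGF2 and Activin A. Feeder WNT probably explains the contrast, but the substrate, Activin A or adaptation could too. Findings also vary between laboratories, so each line will be tested in the conditions intended for it.

**Adaptation.** We will first reproduce the full reference system: vitronectin, N2B27, 1% low-fatty-acid bovine serum albumin, FGF2 and Activin A at 20 ng/mL each, and 2.5 µM IWR-1. Sister cultures will then be adapted to laminin and the commercial medium, still with IWR-1.

**Groups.** In each system, every line will be grown with and without IWR-1, crossed with the presence or absence of 3 µM CHIR99021, for five passages. We will record growth and stain for OCT4 and SOX2.

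**Primary comparison.** The two groups lacking CHIR99021 will determine whether the inhibitor is required. Lines and systems will be assessed separately.

**Control comparison.** With CHIR99021, we expect marker loss only in the absence of IWR-1. Where withdrawal alone is harmless, this will confirm that the cells respond to WNT activation and that the inhibitor works.

**Cause.** Attributing the requirement to feeders would take a parallel withdrawal in otherwise matched cultures with and without them. Even that would not show that they act through WNT, so our decision will rest on the primary comparison.

**Decision rule.** Permanent removal will require verified long-term stability, karyotype and differentiation capacity. Meanwhile, any line whose growth or either marker falls on withdrawal alone will keep IWR-1. Lines that match their controls may go without it in the tested conditions for up to five passages.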